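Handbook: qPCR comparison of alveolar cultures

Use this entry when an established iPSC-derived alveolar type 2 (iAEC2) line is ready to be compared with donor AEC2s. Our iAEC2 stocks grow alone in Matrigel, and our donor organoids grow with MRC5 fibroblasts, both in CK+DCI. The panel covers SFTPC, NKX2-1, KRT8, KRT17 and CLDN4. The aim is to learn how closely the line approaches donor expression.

Each Ct value comes from pooled cells and reflects their recent culture history. A week on MRC5 lowers iAEC2 SFTPC and turns a subset KRT17-positive, so treating both populations identically makes the whole line look worse.

1. Start donor inserts 21 days before harvest, with 5,000 AEC2s and 50,000 MRC5 cells each. Primary cells need feeders in this medium.
2. Start iAEC2s seven days before harvest at 400 cells/µL of Matrigel, **without fibroblasts**. This protects their identity, and the late start offsets their faster growth.
3. Also seed feeder-free inserts with 10,000 iAEC2s to reveal format effects.
4. Feed CK+DCI every other day and harvest together at similar confluence, so these variables match.
5. Sort live cells, taking EPCAM-positive cells from cocultures, because fibroblast RNA dilutes epithelial signals.
6. Include uncultured AEC2s from the same donors, because culture reduces maturation.
7. Record the unequal feeders and durations, since either may contribute to differences.

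The timings are approximate and the feeder effect has been tested only narrowly. Pilot each new line for a week, following growth, SFTPC and KRT17.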